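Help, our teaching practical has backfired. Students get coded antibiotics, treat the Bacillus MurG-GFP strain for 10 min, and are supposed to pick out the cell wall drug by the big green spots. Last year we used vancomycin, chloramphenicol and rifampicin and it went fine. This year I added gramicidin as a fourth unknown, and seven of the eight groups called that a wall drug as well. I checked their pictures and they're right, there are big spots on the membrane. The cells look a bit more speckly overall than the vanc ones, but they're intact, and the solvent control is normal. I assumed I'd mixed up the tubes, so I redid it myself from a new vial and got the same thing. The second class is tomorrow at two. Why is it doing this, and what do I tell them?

Your students' observation is almost certainly real. MurG is a peripheral membrane protein that favours fluid lipid regions. Gramicidin depolarises the membrane, which can gather some of these regions, and their MurG, into big patches without lysis. Big spots therefore aren't unique to wall drugs, and your fresh vial rules out a mix-up.

The speckles are probably the normal small MurG spots. These tend to survive brief depolarisation, whereas vancomycin abolishes them. That pattern comes from valinomycin, so check it for gramicidin in today's pictures.

For tomorrow, I'd keep it in and add a second test:

1. Have students score big spots, small spots and cytoplasmic glow separately at 10 minutes, before the small spots dwindle. Ask which unknowns could be wall drugs, and how they would distinguish them.
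2. Add a depolarisation readout. With DiSC3(5), use about 1 µM dye and 1% DMSO with cells at OD600 0.2 to 0.3, let the baseline settle, then add drug. Gramicidin should raise fluorescence within minutes, while vancomycin should do little. A MinD-GFP strain also works, losing its polar and septal signal.
3. Try it in the morning and save the results as a handout. If you have neither option, drop gramicidin from the unknowns and show today's pictures as a puzzle.

Tell both classes: "Big spots show that the wall-building machinery has been disturbed. That can happen by blocking wall synthesis directly or by upsetting the membrane it sits on. Surviving small spots hint at the membrane, but we need a second test."

Give the seven groups full credit, since they applied the rule they were taught correctly.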